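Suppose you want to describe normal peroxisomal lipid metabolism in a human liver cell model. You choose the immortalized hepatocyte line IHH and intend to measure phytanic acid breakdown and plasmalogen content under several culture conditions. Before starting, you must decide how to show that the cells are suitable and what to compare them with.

**Why aren't the usual catalase and β-oxidation checks enough?** IHH cells can pass both while lacking PEX7, the receptor that imports the PTS2-targeted enzymes needed for α-oxidation and plasmalogen synthesis.

**How do you check your cells?** Stain for peroxisomal thiolase and catalase beside HepG2, since the evidence covers just one IHH-A5 stock. Diffuse thiolase with punctate catalase indicates the defect.

**What should replace an affected stock?** Use HepG2 or control fibroblasts for α-oxidation. HepG2 can have almost no plasmalogens, so choose control fibroblasts for ether lipids, and measure either liver line against them regardless of staining.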